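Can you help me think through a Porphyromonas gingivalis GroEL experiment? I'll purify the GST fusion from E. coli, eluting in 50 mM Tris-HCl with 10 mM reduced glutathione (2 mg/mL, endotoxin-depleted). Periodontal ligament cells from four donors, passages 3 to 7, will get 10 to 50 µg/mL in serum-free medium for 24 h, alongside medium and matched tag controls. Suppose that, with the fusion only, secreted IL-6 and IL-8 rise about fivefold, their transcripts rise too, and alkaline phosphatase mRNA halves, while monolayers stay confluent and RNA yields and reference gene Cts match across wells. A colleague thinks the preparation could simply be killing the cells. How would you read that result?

Dying adherent cells round up, detach and lose RNA, so substantial killing over 24 hours should thin the monolayer and lower RNA yield. Damaged cells can release stored contents, but a rise in both IL-6 and IL-8 transcripts and their secreted proteins points to active synthesis by living cells.

For toxicity to explain your result, there would have to be appreciable damage in the fusion wells, yet confluence, RNA yields and reference Cts all match. Alkaline phosphatase mRNA also halves while reference transcripts hold steady and cytokine transcripts rise, which is selective regulation. A few dying cells would not account for that pattern. The buffer is an unlikely culprit too, since the top dose is a 40-fold dilution, giving 1.25 mM Tris and 0.25 mM glutathione, and the matched tag control is inactive.

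I would read this as a real inflammatory response to the GroEL fusion, with about fivefold induction of IL-6 and IL-8 and reduced expression of an osteogenic marker. Cell killing is not a credible explanation for these data.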